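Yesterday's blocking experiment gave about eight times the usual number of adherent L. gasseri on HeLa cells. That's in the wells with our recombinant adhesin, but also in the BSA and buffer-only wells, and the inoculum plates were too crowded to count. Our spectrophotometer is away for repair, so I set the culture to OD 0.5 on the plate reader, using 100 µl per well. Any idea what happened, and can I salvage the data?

You almost certainly added too many bacteria. In a standard 96-well plate, 100 µl gives a light path of about 3 mm, compared with 1 cm in a cuvette, so an uncorrected 0.5 corresponds to roughly 1.5 to 2. That fits the crowded inoculum plates and the rise in every group.

Path length explains three- to fourfold. The rest could come from the reader's optics and nonlinear response or, if you grew the culture longer to reach that reading, from older, clumpier cells. Check that path length correction was off and look over the dilution arithmetic too.

I'd keep yesterday's run as a pilot only. You can express the adhesin and BSA wells relative to buffer, but you can't calculate percent adhesion without the input. The lack of blocking doesn't count against your adhesin, because excess bacteria could have swamped it. If the inoculum went into the fridge, plating further dilutions today will give you a rough dose, though it won't make the run comparable with the others.

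Before repeating, read a twofold dilution series of washed culture on both the plate reader and a borrowed spectrophotometer. Use 200 µl per well, subtract a buffer blank and mix just before reading, since lactobacilli settle. Plate the series too, so that you can match your usual CFU per ml even if there's no instrument to borrow.

If you need to go ahead sooner, harvest at your usual culture age and aim for a blanked reading of about 0.15 in 100 µl, assuming your normal target is 0.5 in a cuvette. Run that dose and a threefold lower one, each with its own controls, and use whichever proves closest to your normal input. Your notebook offers a good cross-check, as the same culture conditions should need about the same dilution as before. Plate two extra tenfold dilutions of both the inoculum and the recovered bacteria so that something is countable.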